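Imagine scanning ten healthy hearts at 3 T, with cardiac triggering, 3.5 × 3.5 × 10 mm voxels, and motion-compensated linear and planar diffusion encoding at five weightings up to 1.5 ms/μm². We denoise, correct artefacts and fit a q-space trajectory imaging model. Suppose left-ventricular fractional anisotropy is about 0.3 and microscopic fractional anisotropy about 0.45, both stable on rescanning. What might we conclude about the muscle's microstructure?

Let's imagine our interpretation proves wrong despite excellent rescans. We would be looking for a bias that repeats every time.

Could mixed fibre directions within these large voxels have lowered microscopic anisotropy? They certainly lower ordinary FA, but combining linear and planar encoding separates local diffusion shape from orientation. To blur that shape, water would have to sample differently oriented fibres during encoding. It travels roughly ten micrometres, whereas the transmural rotation unfolds over millimetres, so we can dismiss that concern.

A subtler possibility is that our two waveforms probe different diffusion times, which the model ignores. Myocyte widths are comparable to the diffusion distance, and a rough calculation suggests that a mismatch of several percent in apparent diffusivity could shift microscopic FA appreciably. Comparing the waveforms' spectra and their low-weighting diffusivities would size this. Still, myocardium contains rotating fibres and differently oriented sheetlets, so we expect a real gap. This mainly limits how literally we take its size.

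We can conclude that diffusion in healthy myocardium is locally anisotropic, and that the local structures are incompletely aligned within each voxel, so ordinary FA understates their anisotropy. That fits elongated myocytes arranged in helices and sheetlets. The squared ratio of 0.3 to 0.45 gives an orientation coherence index of about 0.44, where 1 means perfect alignment. We should treat these as repeatable reference values for this protocol and cardiac phase, without converting them into cell dimensions or a specific spread of fibre angles.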